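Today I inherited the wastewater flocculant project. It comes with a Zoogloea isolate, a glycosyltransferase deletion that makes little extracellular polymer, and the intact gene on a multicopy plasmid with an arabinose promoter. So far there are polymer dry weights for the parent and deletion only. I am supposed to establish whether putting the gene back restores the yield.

I could simply induce and weigh, but what would a low weight mean? It might mean the wrong gene, or it might mean so much transferase that synthesis suffers. With many plasmid copies, promoter leakage alone could be sufficient. That makes the flask without arabinose a real test, and I will examine it first.

I also need the construct in the parent. If inducing it there cuts yield or delays growth compared with empty vector, I cannot hold that dose against the gene.

So I need both backgrounds with both plasmids, started without inducer and assayed without glucose at zero, 0.002% and 0.2% arabinose. I will track growth, sample at equivalent phases, and express weights per unit of biomass. Percent rescue at each dose is 100 × (deletion with gene − deletion with vector)/(parent with vector − deletion with vector).

Repeatable recovery without inducer will count as success. The precedent is slim, though, and this promoter may barely leak in Zoogloea. If recovery is partial and the parent tolerates induction, I will go higher. If no dose works, a single copy with its own promoter comes next.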